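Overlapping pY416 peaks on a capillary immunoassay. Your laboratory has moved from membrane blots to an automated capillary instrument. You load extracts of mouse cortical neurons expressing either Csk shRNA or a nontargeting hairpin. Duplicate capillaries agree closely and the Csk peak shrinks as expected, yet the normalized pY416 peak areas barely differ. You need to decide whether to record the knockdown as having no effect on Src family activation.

Likely cause: The instrument measures a mixture of all the kinase in the cell. Losing Csk chiefly affects kinase at the plasma membrane, and internal Fyn probably swamps that contribution. Better precision does not separate the pools, and neither does immunoprecipitating Fyn.

Remedy: Change the sample to kinase associated with surface proteins.

1. Take matched live cultures and apply sulfo-NHS-biotin (0.5 mg/mL in PBS, 30 minutes, 4°C, gentle rocking). Quench with two rinses of PBS containing 50 mM glycine.
2. Harvest in 1% Triton X-100, 150 mM NaCl and 20 mM Tris pH 7.5, plus EDTA-free protease and phosphatase inhibitors. This choice is essential, as hot SDS would detach the unlabeled kinases from the proteins you are capturing.
3. After an hour on ice, sonicate and clarify (5,000 × g, five minutes, 4°C). Set aside an input aliquot.
4. Bind the remainder to streptavidin-Sepharose (one hour, 4°C), then rinse thoroughly in 2 M urea, 150 mM NaCl and 50 mM Tris.
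5. Boil beads and input in SDS sample buffer containing 100 mM DTT for five minutes. Dilute to meet your instrument's buffer limits.
6. Find the linear range, then assay eluate and input in the same run at fixed proportions.
7. Divide the eluate pY416 area by the input area. Express each knockdown ratio relative to its matched control, and apply a one-sample t test against one across biological replicates.

Interpretation: Inspect both areas. Local activation should enlarge the eluate peak while the input holds steady. Total Src and Fyn in the eluate reveal whether more kinase was recruited. Check background with unlabeled cells, leakage with a cytosolic marker, and capture with streptavidin detection. Avoid L1-CAM and N-cadherin as references, since activation can raise them at the surface.

Support for this preparation is limited, so compare your first runs with a conventional blot. The peak will not distinguish Src from Fyn.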